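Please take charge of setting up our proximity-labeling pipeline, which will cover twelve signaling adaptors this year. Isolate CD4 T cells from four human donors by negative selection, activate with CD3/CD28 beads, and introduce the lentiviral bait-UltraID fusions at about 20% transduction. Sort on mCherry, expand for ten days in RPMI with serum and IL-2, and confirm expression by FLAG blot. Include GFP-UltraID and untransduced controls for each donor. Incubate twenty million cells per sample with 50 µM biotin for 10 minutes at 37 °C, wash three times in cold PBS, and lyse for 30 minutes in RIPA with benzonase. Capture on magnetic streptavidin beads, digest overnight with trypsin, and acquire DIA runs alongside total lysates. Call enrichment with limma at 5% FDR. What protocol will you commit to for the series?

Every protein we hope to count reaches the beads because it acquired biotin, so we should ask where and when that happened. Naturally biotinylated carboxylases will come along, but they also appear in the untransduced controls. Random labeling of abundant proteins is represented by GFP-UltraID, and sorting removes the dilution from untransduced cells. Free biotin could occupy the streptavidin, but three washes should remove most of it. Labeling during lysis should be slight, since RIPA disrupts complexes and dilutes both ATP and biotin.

That leaves the pulse itself. Is ten minutes at 50 µM enough in expanded primary T cells? UltraID's speed in cell lines would suggest so, and it took an experiment in these cells to indicate otherwise. That pulse can leave no detectable labeling, whereas 500 µM for hours can work, although these are provisional values.

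I would commit to 500 µM for 16 hours, refined by one pilot. First, we keep one bait and both controls in normal medium and prepare an aqueous biotin stock. Next, we give matched cultures 50 or 500 µM for 2 or 16 hours at 37 °C, alongside cultures without added biotin. We then wash thoroughly, lyse and run a streptavidin blot. Finally, we adopt for the series the lowest dose and shortest time that clearly exceed the no-addition lane, give a pattern distinct from GFP-UltraID, and leave viability, CD69 and cytokine production unchanged.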